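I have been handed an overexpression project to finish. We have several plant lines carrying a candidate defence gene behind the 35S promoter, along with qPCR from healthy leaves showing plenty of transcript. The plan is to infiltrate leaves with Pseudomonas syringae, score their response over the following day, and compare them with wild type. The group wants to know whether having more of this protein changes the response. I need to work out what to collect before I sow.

The usual approach would be to cite the healthy-leaf qPCR and call these plants overexpressors throughout. That assumes infection changes neither side of the comparison. Yet 35S output can fall, hold steady or rise within about a day of infiltration, and wild type may induce its own copy enough to erase the transcript advantage. My existing numbers could be too high or too low.

What matters most is that I measure expression in the infiltrated leaves, wild type included, whenever I score the phenotype. Ideally I will split each sample between the two assays. One harvest should fall at 14 to 20 hours, when a decline may be visible. Earlier scoring times need harvests too, because the onset is unknown.

I will sow wild type and at least two independent lines, with enough plants for an untreated baseline and for mock and infected leaves at every time. Any claim about distant leaves will need separate samples.

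Since synthesis and turnover could both change, I will measure transcript and protein, using assays that detect native and transgenic products together. I must confirm that my references stay stable during infection. Another 35S reporter will not do.

For each line and time, I need two ratios:

Retention = infected transgenic level / mock transgenic level.

Overexpression = infected transgenic level / infected wild-type level.

If I stain a GUS fusion, I will score midvein, secondary veins and mesophyll separately from 0 to 4 and compare treatments within each tissue. Saturated stain can hide a loss, so I will confirm by fluorometry or immunoblot.

I should not presume a decline. The evidence for one is thin, and labs get different results for unknown reasons, so I have to test our construct. I will claim overexpression only where and when I verify it. If expression drops and the plants respond like wild type, they may simply have had too little extra protein.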